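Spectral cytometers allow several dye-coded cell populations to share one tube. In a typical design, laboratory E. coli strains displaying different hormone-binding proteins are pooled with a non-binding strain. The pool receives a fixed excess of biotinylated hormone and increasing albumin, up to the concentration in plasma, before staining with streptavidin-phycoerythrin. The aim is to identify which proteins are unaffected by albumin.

The usual first move is to subtract the non-binder and pass every flat curve. Yet concentrated albumin can amplify staining only where target is bound, so even a negative in the same tube misses it, and flatness may disguise partial competition.

Add to every tube a population displaying an unrelated binder of the hormone that cannot bind albumin. Compare each candidate's fold change from zero albumin with this population's. Agreement indicates retained binding, and a shortfall suggests competition. The amplification is little studied, so measure its size from that population's curve.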